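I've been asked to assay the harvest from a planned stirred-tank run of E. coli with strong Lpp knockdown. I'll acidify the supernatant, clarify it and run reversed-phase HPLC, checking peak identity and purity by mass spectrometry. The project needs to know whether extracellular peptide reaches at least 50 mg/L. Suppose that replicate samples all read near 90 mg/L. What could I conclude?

A host protein hiding under the peak is the obvious worry, but the mass spectrometry covers that.

I am also relying on a mild extraction where product may be enclosed, and anything it can't release goes uncounted. In tanks like this, acid and HPLC can miss nearly all the peptide, probably because it sits in outer membrane vesicles. For an exact titer I'd need SDS-solubilized supernatant on a Tricine gel.

But enclosure can only lower my reading, and the question concerns a minimum. If I detect 90 mg/L, any hidden peptide just widens the margin. I'll run the HPLC as planned, with ordinary calibration, and on that result report that the harvest meets the 50 mg/L requirement.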